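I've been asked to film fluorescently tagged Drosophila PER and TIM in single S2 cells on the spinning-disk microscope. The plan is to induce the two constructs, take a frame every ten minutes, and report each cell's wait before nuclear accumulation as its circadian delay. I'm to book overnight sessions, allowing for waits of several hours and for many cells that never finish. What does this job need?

If entry is that slow and partial, finer time resolution won't tell me whether the wait is circadian. In one S2 subline with such entry, added importin α1 roughly halves the lag and makes entry more complete, yet extra importin α1 leaves a fly's period unchanged. I need to see whether our cells respond too. I'll film PER and TIM co-transfected with constitutive, full-length importin α1 or an equal amount of empty vector, and score blind. If nothing changes, I'll drop the importin. If entry improves, I'll film both conditions throughout and report the wait as sensitive to importin dose.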